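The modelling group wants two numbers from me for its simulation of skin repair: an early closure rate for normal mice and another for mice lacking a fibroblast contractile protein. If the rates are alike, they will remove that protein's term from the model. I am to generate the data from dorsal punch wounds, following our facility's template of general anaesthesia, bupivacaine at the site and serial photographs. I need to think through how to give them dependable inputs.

Whatever happens at surgery will end up inside those rates, and the bupivacaine worries me. Injected at a mouse wound, it slows closure for about five days, although the wound closes on the usual day. It can also conceal a genotype difference. I can't subtract it as a shared offset, because it need not affect both genotypes equally. The masking is known in adult male 129 mice lacking transglutaminase 2, and I should allow that it could happen with our protein. The modellers might then delete a term that belongs in the simulation.

Here is what I'll do.

1. I'll generate both rates with sterile 0.9% saline in place of bupivacaine, under general anaesthesia. This is the essential change, since denser sampling won't recover a masked gap.
2. I'll agree on analgesia and welfare checks with the veterinarian, hold them constant across groups and record them with the data.
3. I'll wound mutants and controls side by side, matched for background, sex and age.
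4. Because findings on bupivacaine vary from lab to lab, I'll randomise further wild types to drug or saline in those sessions. Slower closure with the drug over days 0–5 is the sign to watch for, and would lead me to warn the modellers off data collected under the template. Similar curves would be reassuring but would say nothing direct about mutants.
5. I'll photograph daily from a fixed distance, outline the wounds without knowing genotype, and divide every area by its starting value.
6. I'll compare area under the curve for days 0–5, then separately for the entire course. For each mouse, the average early closure rate will be one minus the day 5 fraction, divided by five days.

I'll ask the modellers to keep the protein's term for now, and send them rates, confidence intervals and the early comparison from the saline animals only.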